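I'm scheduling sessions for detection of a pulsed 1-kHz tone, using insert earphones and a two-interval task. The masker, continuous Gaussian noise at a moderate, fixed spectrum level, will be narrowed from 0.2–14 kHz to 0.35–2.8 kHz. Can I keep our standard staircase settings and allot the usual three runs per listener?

Shrinking a background to three octaves around a target makes me pause, because detection can depend on telling the target from unpredictable neighbours. With a few randomly redrawn tones, such narrowing can raise thresholds by about 20 dB, probably by making them more confusable with the signal. That would upset both settings and timetable.

But it requires distinct, changing components to be gathered closer, and my masker is steady noise. Its threshold is governed by the power passing through the auditory filter at 1 kHz. That filter is far narrower than either band, and the fixed spectrum level keeps its input essentially unchanged. Thresholds should barely move, so I'll keep the standard settings and book three runs each.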